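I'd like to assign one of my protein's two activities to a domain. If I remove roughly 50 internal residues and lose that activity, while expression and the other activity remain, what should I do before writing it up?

Check the neighbors, because a deletion that size can abolish a function residing in intact adjacent sequence. This happens with one E1A activity in reporter assays in one cell line, and your controls wouldn't exclude it.

Tile the region and both flanks with deletions of 10 to 25 residues. See whether tagged fragments without the region work with unchanged specificity. Where a tile loses activity, particularly between domains, insert unrelated sequence of equal length and test both activities separately. Survival suggests a spacer. Meanwhile, report only that the mutant lacks the activity.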